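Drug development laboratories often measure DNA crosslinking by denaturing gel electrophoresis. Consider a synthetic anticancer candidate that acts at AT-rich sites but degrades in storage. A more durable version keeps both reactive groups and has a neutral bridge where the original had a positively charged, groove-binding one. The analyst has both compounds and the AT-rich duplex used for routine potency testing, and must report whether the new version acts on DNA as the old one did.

One duplex cannot settle this, because a faint band may mean either low reactivity or a changed target. A groove-binding cation can do two jobs, stabilizing binding at AT-rich sites and excluding sites where guanine amino groups obstruct it. Its removal can lower the former and raise the latter until they exchange ranks. A fully reactive compound may then fail the routine test.

The analyst should assay both compounds on matched duplexes, each containing one site, with single and double GC replacements at the center, reacting positions and flanks. Buffer and pH should match, and each compound's exposure should leave its best substrate unsaturated. The crosslinked fraction is X/(X + U), where X and U are the crosslinked and uncrosslinked band intensities. Sites are ranked within each compound.

Equivalence requires the same ranking, the same rejected sites and the same reacting bases, mapped by heat depurination, piperidine cleavage and fragment analysis. Intact mass checks the adduct's composition, though not its isomer. Reversal is sparsely documented, so it should be tested rather than presumed.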